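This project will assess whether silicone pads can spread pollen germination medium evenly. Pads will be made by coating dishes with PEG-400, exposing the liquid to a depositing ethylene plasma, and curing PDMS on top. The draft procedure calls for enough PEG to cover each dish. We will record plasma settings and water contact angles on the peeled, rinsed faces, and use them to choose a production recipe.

Recipes will be compared only at PEG depths of 20–30 μm. Coverage alone is insufficient, since layers above roughly 50 μm yield bare silicone, probably because the unsupported skin sinks. Each dish will be plasma-activated, weighed, flooded, drained face down at 35° under vacuum for an initial 60 minutes, and reweighed. Draining will be adjusted until 2.2–3.4 mg/cm² remains. Angles near 115° will prompt a review of depth before being attributed to plasma settings. Because this window has limited support, we will first check it across several depths.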